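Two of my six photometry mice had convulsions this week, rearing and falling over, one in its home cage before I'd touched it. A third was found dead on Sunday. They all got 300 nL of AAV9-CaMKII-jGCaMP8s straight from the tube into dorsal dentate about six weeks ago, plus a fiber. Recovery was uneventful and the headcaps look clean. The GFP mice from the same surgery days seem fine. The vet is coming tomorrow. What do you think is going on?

These are seizures, most likely from undiluted jGCaMP8s, and the death may have been one too. Strongly expressed slow indicators can make dentate granule cells hyperexcitable, with seizures often peaking around weeks six to eight. Fiber injury or infection is less likely given the healthy GFP mice.

1. Call the vet today, report the death and pause recordings. Agree on endpoints, and treat a seizure lasting five minutes, or repeated seizures without recovery, as an emergency.
2. Video all five survivors, with EEG if possible, and check existing traces for huge, prolonged transients. Treat this cohort's data as suspect, even if the seizures subside.
3. Refrigerate the carcass if you have it. Compare brains with GFP controls for filled nuclei, cell loss, gliosis and abscesses.
4. Next time, use GCaMP6f, which is less sensitive but probably safer. Pilot 1 to 3 x 10^12 vg/mL in 100 to 200 nL for the full experiment, with fibers and weekly video EEG. If seizures recur, dilute further or try a weaker promoter or transgenic line, with the same monitoring.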